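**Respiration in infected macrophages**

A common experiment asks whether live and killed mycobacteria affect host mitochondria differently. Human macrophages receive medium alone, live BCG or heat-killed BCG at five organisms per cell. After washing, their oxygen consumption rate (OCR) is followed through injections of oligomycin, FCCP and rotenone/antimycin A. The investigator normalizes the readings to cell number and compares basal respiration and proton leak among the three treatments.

Reserve matched wells that never receive FCCP, and measure non-mitochondrial OCR in them. Each treatment needs about six such wells, injected with vehicle at the FCCP step, beside six conventional wells on the same plate. Their mean minimum after rotenone/antimycin A is that treatment's background, R.

Basal respiration = last baseline OCR − R

Proton leak = minimum OCR under oligomycin − R

Conventional wells can give a misleading background because heavily infected macrophages may increase their non-mitochondrial oxygen use after uncoupling and inhibition. Subtracting this late rate understates both parameters, and makes both negative when it exceeds baseline. If live and killed bacteria provoke unequal increases, their comparison is distorted too.

Confirm that the paired groups agree through the oligomycin step and that leak lies between zero and basal respiration. The correction rests on limited evidence, so compare final rates as well. Where these agree, it is unnecessary. It is not established for maximal respiration, which should be reported using both R and the well's own final minimum.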